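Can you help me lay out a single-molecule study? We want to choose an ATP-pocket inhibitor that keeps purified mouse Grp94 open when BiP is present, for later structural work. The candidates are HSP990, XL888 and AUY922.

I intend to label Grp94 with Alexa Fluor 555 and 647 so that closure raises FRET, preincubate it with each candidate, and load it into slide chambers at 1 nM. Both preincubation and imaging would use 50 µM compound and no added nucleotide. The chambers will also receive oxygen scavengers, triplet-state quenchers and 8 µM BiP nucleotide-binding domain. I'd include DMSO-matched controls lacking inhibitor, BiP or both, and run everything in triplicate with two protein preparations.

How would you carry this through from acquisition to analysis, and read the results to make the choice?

I first need closure for the inhibitors to oppose, and without ATP, Grp94 alone should be mostly open. However, BiP's nucleotide-binding domain is the part that contacts Grp94 and favours a more closed state, and isolating it removes the interdomain docking that hinders binding in ATP-bound BiP. At 8 µM, I expect a usable shift, which the BiP-without-inhibitor control will measure directly.

Could unequal occupancy masquerade as different conformational effects? These compounds bind with roughly nanomolar to submicromolar affinities, and 50 µM is present throughout against 1 nM protein. Even a dissociation constant of 1 µM gives 98% occupancy. BiP would have to weaken binding to around 10 µM to leave a sizeable empty population, so I consider that unlikely.

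For acquisition, I'd let donor- and acceptor-labelled protomers exchange, tether the dimers sparsely on passivated slides, and keep compound and BiP in every subsequent wash and imaging solution. I'd record several minutes per field with alternating excitation, retaining spots with one donor and one active acceptor. That prevents monomers and bleached acceptors from being scored as open dimers.

I'd correct for background, leakage, direct excitation and detection efficiency, truncate traces at bleaching, and build histograms with molecules weighted equally. I'd then fit common FRET states across conditions, allowing an intermediate if needed, and use hidden Markov fits for dwell times where transitions are frequent enough. Open fractions would be calculated per replicate and preparation.

To choose, I'd compare each compound with and without BiP against the corresponding DMSO pair. A compound that permits the BiP-induced high-FRET population is compatible with closure, whereas one that suppresses it keeps Grp94 open. I'd run the design as planned and take the candidate with the largest open fraction and fewest closing events with BiP in both preparations. If the intended structure includes BiP, I'd then confirm that it remains bound.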